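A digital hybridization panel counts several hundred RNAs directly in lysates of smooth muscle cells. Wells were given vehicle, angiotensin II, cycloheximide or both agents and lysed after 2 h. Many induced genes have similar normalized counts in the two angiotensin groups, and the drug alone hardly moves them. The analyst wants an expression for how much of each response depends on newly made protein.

A count reflects starting RNA plus everything made, minus everything degraded. Write U, S, C and B for linear counts after vehicle, stimulus, cycloheximide and both.

Normal induction is S − U, and induction without translation is B − U. The fraction lost is therefore I = 1 − (B − U)/(S − U). If the drug contributes additively, subtracting C − U gives I = 1 − (B − C)/(S − U). Compute both and flag conflicting calls.

Now, I = 0 requires only equal totals at harvest. RNA that starts slowly but keeps accumulating, plausibly because feedback repressors are missing, can satisfy that condition. C cannot reveal this, since those wells have no stimulated response to prolong.

It follows that I must be measured from onset. Locate each first rise using 0.5, 1, 2 and 4 h lysates, then count all four conditions then and later. By convention, I consistently below 0.2 indicates immediate early, early I of 0.2–0.8 indicates probable second phase, and I above 0.8 without a drug-only effect indicates clear second phase. The present counts leave the class unresolved.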